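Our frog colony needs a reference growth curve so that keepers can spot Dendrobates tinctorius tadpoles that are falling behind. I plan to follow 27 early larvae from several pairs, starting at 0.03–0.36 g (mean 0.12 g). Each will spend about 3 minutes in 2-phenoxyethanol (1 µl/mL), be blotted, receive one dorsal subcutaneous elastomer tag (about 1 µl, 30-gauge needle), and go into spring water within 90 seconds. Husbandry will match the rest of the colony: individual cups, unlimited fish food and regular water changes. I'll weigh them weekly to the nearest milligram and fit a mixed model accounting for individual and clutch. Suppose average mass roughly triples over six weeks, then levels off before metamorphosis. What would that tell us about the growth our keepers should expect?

These tadpoles differ from the colony mainly in being anaesthetised and tagged. The tag weighs roughly 1 mg, about 3% of the smallest larva and under 1% of the average, and even a day of reduced feeding after anaesthesia would barely shift a six-week curve. With matching husbandry and several clutches, the result should transfer well.

Keepers should expect average mass to rise from about 0.12 g to roughly 0.36 g over six weeks, followed by a normal plateau before metamorphosis. Starting sizes vary widely, so give them prediction bands and have them follow each animal's trajectory, checking any that stalls early or drops steadily through the bands.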